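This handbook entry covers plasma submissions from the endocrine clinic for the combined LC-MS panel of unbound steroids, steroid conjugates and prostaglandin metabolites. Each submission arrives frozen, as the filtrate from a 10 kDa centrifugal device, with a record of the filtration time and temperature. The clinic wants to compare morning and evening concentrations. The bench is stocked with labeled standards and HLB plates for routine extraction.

Hasty precipitation of whole plasma can understate totals by trapping bound analytes in the pellet, which is when prior proteinase K digestion helps. These filtrates have already left their binding proteins behind, so extract them as usual.

1. Add labeled standards to track handling losses.
2. Load directly onto conditioned HLB, because nothing needs digesting or precipitating.
3. Rinse with water and then 5% acetonitrile to clear salts and polar interferences.
4. Elute with acetonitrile, and report unbound concentrations, since only that fraction crossed the membrane.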